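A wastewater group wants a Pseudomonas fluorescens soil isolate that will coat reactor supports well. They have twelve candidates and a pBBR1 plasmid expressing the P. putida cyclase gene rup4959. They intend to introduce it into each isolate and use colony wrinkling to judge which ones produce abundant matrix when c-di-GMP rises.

Wrinkling requires both a responsive host and a functioning cyclase, yet antibiotic selection guarantees only the resistance marker. Plasmid damage can therefore disqualify a good isolate. Electroporation reportedly rearranged such constructs in P. putida, whereas conjugation did not, so triparental mating is a cheap, though unproven, precaution here. Mate each isolate with an E. coli donor and a pRK600 helper, then score at least 50 exconjugants. Before rejecting a smooth isolate, compare its plasmid with the original by digestion, cure it, mate again, and score another 50. Persistent smoothness then points to the host.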